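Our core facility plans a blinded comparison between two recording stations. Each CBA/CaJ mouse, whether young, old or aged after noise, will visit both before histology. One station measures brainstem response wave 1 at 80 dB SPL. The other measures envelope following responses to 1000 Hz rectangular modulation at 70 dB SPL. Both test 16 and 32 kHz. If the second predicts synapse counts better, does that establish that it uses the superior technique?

It would establish an advantage over the 80 dB setting only. For broad loss in such mice, wave 1 becomes a better predictor at 60 dB SPL and roughly draws level with your envelope protocol. The first station's stimulus level can therefore decide the winner.

Give that station an extra run of 5 ms pips at 60 dB, collecting 512 artifact-free sweeps per frequency. Once histology is unblinded, calculate cross-validated error for all three measures using identical folds. Base your verdict on the comparison that includes 60 dB.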